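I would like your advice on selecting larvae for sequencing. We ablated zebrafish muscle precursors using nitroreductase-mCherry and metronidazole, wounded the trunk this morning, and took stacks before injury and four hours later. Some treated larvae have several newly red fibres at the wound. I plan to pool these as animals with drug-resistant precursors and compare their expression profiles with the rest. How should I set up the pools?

Pooling today could give you a "resistant" group with no more surviving precursors than the rest. Fibres that redden within hours have probably absorbed mCherry from killed cells through their injuries, and they demonstrate neither survival nor fusion.

Reimage the same fibres daily for three days. Exclude early, wound-confined label that fades, and accept only lasting label arising at about one to two days, timed against vehicle larvae, as candidate repair. Uptake is only inferred, so check that fading yourself. Then assign pools by counts of intact mononucleate precursors, ignoring debris-laden phagocytes.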